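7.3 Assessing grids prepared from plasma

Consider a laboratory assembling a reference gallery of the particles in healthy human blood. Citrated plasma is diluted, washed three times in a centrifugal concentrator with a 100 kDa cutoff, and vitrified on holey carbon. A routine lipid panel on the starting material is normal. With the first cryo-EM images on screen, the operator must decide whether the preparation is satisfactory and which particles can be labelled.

Accept the grid if thin vitreous ice shows VLDL as filled spheres of roughly 30–80 nm without bilayers. Small vesicles will be occasional. Although LDL is far more abundant, retained immunoglobulins, fibrinogen and albumin overlap it in projection, even after washing. Label 18–25 nm objects as putative. A 35 nm size exclusion column clears this granular background but also depletes LDL, so illustrate LDL from a separate density isolation. The evidence for masking is qualitative; check it by comparing equal LDL additions to buffer and retentate.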